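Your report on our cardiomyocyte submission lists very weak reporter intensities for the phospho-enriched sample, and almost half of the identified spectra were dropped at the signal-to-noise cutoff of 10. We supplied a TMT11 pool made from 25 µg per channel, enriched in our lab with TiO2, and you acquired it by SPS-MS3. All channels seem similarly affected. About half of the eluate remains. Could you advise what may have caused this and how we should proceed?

The most likely cause is too little phosphopeptide for SPS-MS3. Your 275 µg pool would yield only a few micrograms at best, and MS3 sacrifices sensitivity, particularly when phosphate loss dominates fragmentation. Poor TiO2 recovery is next, since TMT-labeled phosphopeptides can escape into the flow-through under conditions that suit unlabeled ones. Incomplete labeling is also possible. Similar behavior across channels argues against one bad sample.

Please keep the remaining eluate at minus 80 °C while we proceed as follows:

1. We will check the existing run and instrument QC. Good MS1 signal with MS3 scans reaching maximum injection time would implicate acquisition. Weak MS1 signal or phosphopeptide specificity well below 80% would point toward the preparation, though high specificity does not rule out losses.
2. We will search with TMT as a variable modification to confirm labeling above about 95%, since poor labeling would need correcting first.
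3. If those checks are satisfactory, we suggest running the remainder unfractionated by HCD MS2, at 50,000 resolution with a 0.7 m/z window and about 150 to 200 ms injection time. This should give stronger reporters, at the cost of some ratio compression.
4. If recovery was poor, desalt any saved flow-through, enrich it on Fe-NTA and combine it with the remainder. Load in 0.5% acetic acid in water, near pH 3, since stronger acid can lose labeled phosphopeptides there too. This buffer is for Fe-NTA only, and the benefit may vary by resin.

Meanwhile, the spectra that passed remain usable, and we would keep the cutoff because weaker ones give noisy ratios. If a fresh preparation is needed, check recovery with spare labeled digest first, aim for 100 µg per channel and acidify the eluate promptly.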